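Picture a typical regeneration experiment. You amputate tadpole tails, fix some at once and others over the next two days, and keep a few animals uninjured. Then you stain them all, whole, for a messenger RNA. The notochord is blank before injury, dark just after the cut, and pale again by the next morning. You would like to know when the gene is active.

Now ask how the probe got in. The notochord is hard to penetrate, your blade made an entrance, and healing covered it. A gene that never changed could give you that entire sequence, however carefully you matched the tubes.

The habit to learn is to work out your conditions on the healed tails. Give them fifteen minutes in proteinase K. Wash for ten minutes at a time in PBS containing 0.2% Tween. Then allow about twenty-four hours in BM Purple with levamisole, even if your freshly cut positives look lovely by lunchtime. Choose an enzyme strength that spares the regenerating tip, and stop early if the sense controls begin to color.

These numbers come from qualitative experience with very few genes, and they do not turn darkness into a measure of abundance. So test your interpretation. Fix an uninjured animal and only then cut its tail. If the notochord stains specifically, the message was already there. And before you announce that a gene turns off, look at a reporter or hybridize on sections.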